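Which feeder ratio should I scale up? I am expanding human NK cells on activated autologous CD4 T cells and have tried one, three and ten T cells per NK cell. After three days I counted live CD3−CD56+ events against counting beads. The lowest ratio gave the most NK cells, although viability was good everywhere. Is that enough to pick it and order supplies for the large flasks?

NK cells can wear CD3 picked up from activated T cells they have contacted, and may stain weakly for CD4. Your gate drops those cells, which probably include the helped ones. If that loss varies with ratio, your ranking could be wrong, so recount before ordering. Repeat the titration with NK cells dye-labelled beforehand, or regate on CD56 plus NKp46 or CD16 if you stained for them. Count live singlets, accepting dim CD3 and CD4 but rejecting T cell brightness. Evidence here is limited, so compare both gates at each ratio, then choose using the inclusive counts.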